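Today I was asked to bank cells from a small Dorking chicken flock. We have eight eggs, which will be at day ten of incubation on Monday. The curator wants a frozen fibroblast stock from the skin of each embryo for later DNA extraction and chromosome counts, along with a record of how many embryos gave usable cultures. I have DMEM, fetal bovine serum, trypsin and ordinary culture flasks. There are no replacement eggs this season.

With so few chicken embryos, should I be getting STO feeders? They matter when the aim is to keep stage X blastoderm cells stem-like in FGF2 and WNT inhibitors, because those cells tend to differentiate on primary mouse fibroblasts. But the curator wants fibroblasts from day-ten skin. Those are already differentiated and grow directly on culture plastic, so there is no pluripotent state to protect. A mouse feeder layer would only put foreign DNA into the samples.

Routine primary culture is the right approach. I'll euthanise the embryos by our approved procedure, mince the skin from each separately, digest it briefly with trypsin, and plate it in DMEM with 10% serum. Once the spindle-shaped cells approach confluence, I'll split them, then freeze several vials per embryo at low passage in medium with 10% DMSO.

I'll count a culture as usable if it is free of contamination and a test vial grows after thawing. The record will give that count out of eight, with the stocks labelled as somatic cells for genetic analysis.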